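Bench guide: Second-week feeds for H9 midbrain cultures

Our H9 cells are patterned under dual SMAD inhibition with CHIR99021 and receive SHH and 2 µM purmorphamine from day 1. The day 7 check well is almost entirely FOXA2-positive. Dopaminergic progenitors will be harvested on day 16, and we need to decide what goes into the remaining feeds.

Calling Hedgehog treatment finished from this stain could cost many EN1-positive cells, because FOXA2 appears before midbrain identity is complete.

1. Continue purmorphamine to day 16, since this can raise EN1 while FOXA2, LMX1A and OTX2 percentages hold steady.
2. Withdraw it on day 7 in otherwise identical wells across at least three differentiations, because the evidence is still thin.
3. Choose the duration that consistently maximizes EN1/LMX1A double-positive cells among all nuclei with FOXA2 and OTX2 preserved, because the broad markers alone conceal the difference.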